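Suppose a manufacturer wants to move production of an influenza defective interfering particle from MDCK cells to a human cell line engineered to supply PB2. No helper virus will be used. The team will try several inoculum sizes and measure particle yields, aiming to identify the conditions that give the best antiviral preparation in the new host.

Yield alone cannot guide this transfer. In complementing MDCK cells, DI244 grown at very low multiplicity retains normal titers but loses over tenfold in suppression. Other hosts need their own test.

Produce at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell, harvesting at each titer peak. Expose non-complementing cells to 125 μL per million cells, or to medium alone, and add standard virus at a low multiplicity of 0.01. Measure 24-hour virus release by plaque assay on non-complementing cells. Default to production at 0.01 unless another condition suppresses more strongly.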